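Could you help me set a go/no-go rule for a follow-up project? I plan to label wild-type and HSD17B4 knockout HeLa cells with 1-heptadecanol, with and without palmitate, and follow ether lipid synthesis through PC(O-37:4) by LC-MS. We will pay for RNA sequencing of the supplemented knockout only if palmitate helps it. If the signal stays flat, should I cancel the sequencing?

Don't cancel on that evidence. In HSD17B4 knockout HeLa cells, palmitate leaves labeled ether PC unchanged while restoring labeled ether PE almost fully. In wild type, it lowers PC markedly and PE only slightly. PC alone therefore demonstrates neither failed rescue nor pathway inhibition.

Acquire PE(O-39:7) too. Normalize each marker to its class's internal standard and to protein, subtract its level in vehicle cultures lacking heptadecanol, and report the two separately. Compare the supplemented knockout with untreated knockout and both wild-type groups. If only PE recovers, book the sequencing as a study of ether PE rescue.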